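When you name genes by each short metagenomic read's top database hit, one abundant signal can split among several allele names, and the leading names can all differ from the allele recovered by assembly. Taking them at face value inflates gene richness and divides abundance. Be alert whenever several nearly identical references score highly, especially if some are unusually short.

This happens in the OXA-1 resistance gene family with CARD v3.1.4. Reads go mainly to OXA-140, OXA-33 and OXA-31, while assembling the same reads yields OXA-4. In that release, OXA-140 (705 bp) and OXA-33 (768 bp) are shortened copies of OXA-4 (831 bp), listed under separate names.

These references are over 99% identical where they overlap, so short reads often match several equally well. Any read within a shortened copy also matches the full-length allele, and keeping one hit hides that tie. Why the shorter entries win is unknown. Reads from stretches shared with other alleles match those alleles too, so these labels need not mean OXA-4.

Align your top-hit references against their family, comparing lengths as well as identity, and trace each shortened entry to the full-length alleles containing it. To name the allele, assemble each sample and compare the complete gene with the references, inspecting reference coverage and runner-up hits. This is a workable route, though its accuracy relative to top hits is not established. Searching the reads again with ties retained shows how ambiguous the labels are, but does not itself identify the allele.

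Tracing alone is an unproven way to name an allele, so check it before relying on it. Simulate reads of your own read length separately from the traced candidate, here full-length OXA-4, and each close relative, such as OXA-1 and OXA-31, and run them through your pipeline. The shortened labels single out the candidate only if its reads produce them and the relatives' do not.

If that check passes, the first thing to try is merging the shortened entries into the full-length allele and counting each read once. Take that allele as your candidate, even if it has few top hits, rather than substituting the family's commonest member. List the labels you merged.

Do not merge entries merely because they share a family. OXA-5 and OXA-129, about 94% identical, can both be abundant top hits and both be recovered by assembly. Beyond the OXA-1 family in this release, the problem's reach is uncertain, so inspect nearly identical references in other families and databases before counting them as separate genes.

Report an allele when a complete assembled gene or reads covering its distinguishing positions support it. Otherwise, report the family, and add the traced allele as a candidate if it passed the check.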